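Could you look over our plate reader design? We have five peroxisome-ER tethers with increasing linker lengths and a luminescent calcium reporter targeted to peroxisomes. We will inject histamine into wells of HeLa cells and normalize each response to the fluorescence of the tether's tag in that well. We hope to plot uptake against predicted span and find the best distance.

Add two things before running the series.

First, give half the wells ACBD5 siRNA and half control siRNA, 72 hours before reading. Introduce the reporter with each tether or a non-bridging control 24 hours before, and confirm knockdown by blot. ACBD5 already attaches peroxisomes to the ER, so constructs that look equally useful beside it may differ when asked to replace it. Test that interaction statistically, using separate transfections as replicates.

Second, image sister wells with peroxisomal and nuclear markers. Well fluorescence includes tether that never reached a peroxisome, and it cannot reveal organelles gathering around the nucleus. Linkers can affect both. Titrate DNA to obtain overlapping peroxisomal tether signals, then check that distances from the nucleus are similar.

Keep resting and peak readings, and include cytosolic reporter wells. Label your axis by construct unless electron microscopy confirms different gaps with comparable targeting, position, contact extent and cytosolic responses. This advice has a narrow evidence base and the matching is untested, so begin with a trial plate.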